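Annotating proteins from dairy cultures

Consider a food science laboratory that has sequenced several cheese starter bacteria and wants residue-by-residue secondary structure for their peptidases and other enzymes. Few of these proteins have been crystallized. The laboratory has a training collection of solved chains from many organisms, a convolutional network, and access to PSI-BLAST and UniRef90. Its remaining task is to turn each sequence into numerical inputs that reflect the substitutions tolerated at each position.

The usual recipe keeps only the last of three search rounds, and so discards the profiles that may describe the query best. Later rounds recruit remote relatives whose local structure can differ, probably diluting the signal. Stacking rounds 1 and 2 instead can improve eight-state accuracy by one to two points. Omitting the customary sigmoid, which compresses strong scores, offers a smaller and less certain gain.

1. Search every full sequence with `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round`, writing profiles with `-out_ascii_pssm`. The last-round flag ensures that the profile built from the second round's hits is saved.
2. Permit thousands of hits, because the top few in a redundant database carry little variety. An inclusion E-value of 0.001 is a conventional starting point.
3. Verify on a few chains that both profiles are written. When a search converges early, reuse its first profile.
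4. Join the two raw 20-column log-odds blocks to the one-hot encoding, giving 40 profile features per residue. Do not substitute the percentage columns, which can cost a couple of points.
5. On validation data, compare each round alone with the stack, and raw scores with sigmoid scores. Judge small differences using several seeds and a bootstrap over chains. Appending a third round generally adds only computation, but try it on a subset if many chains have few hits.
6. Evaluate once on test chains below 25% identity to all training and validation chains. A heavily reused validation set can flatter accuracy by a few points.

The evidence for these choices is limited, and laboratories disagree, so step 5 is essential, particularly with a small database or another architecture. The separate gains should not be summed. Nor does the procedure carry over to remote homolog detection, where distant hits are the objective.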